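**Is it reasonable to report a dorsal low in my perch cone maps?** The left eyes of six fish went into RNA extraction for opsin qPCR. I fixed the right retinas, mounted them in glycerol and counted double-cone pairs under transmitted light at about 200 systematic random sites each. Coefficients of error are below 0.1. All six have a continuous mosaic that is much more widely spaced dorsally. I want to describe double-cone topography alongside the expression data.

It is reasonable, and you can use the counts you have. A sparse region deserves suspicion when the counted retina has been through wholemount in situ hybridization. That treatment seems to dislodge photoreceptors, creating false lows and shifting peaks, which is why densities are better taken from unhybridized tissue. In your case, the molecular work was done on the other eye. The retinas you counted were simply fixed and mounted, so that source of error is absent. An unbroken mosaic with wider spacing in every fish is what a real decline in density looks like.

Divide the number of pairs at each site by the frame area in mm², and state in the legend that the unit is pairs. Apply Gaussian smoothing matched to your grid spacing, display the maps in a common orientation, and report dorsal and peak densities with their variation among fish. No adjustment for cell loss is called for. Present the qPCR as whole-retina expression, and describe the dorsal low as part of the animal's anatomy.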